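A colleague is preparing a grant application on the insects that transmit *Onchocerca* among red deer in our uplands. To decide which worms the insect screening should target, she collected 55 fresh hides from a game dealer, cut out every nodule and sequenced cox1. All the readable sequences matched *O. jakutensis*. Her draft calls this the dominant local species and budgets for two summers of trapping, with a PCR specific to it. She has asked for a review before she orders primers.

The choice of target needs more evidence. When a red deer is skinned, *O. jakutensis* nodules adhere to the hide, while *O. flexuosa* nodules mostly stay in the fascia of the back muscles. Her result could look the same whether *O. flexuosa* were absent or common, and further sequencing would not help. She risks spending two summers on an assay that ignores a common parasite.

Before ordering, she should do the following.

1. Return to the dealer during skinning, ahead of any trimming. Choose deer regardless of visible nodules, and tag each hide to match its carcass.
2. Search the inner hide, especially the lower back and thighs, and then the carcass fascia from shoulder blades to sacrum and over the thighs. Adding the carcass is the change that matters most.
3. Note the surface and body region of every nodule, marking unavailable surfaces as unexamined.
4. If the grant also covers species that form no nodules, take about 8 by 10 cm of skin from the carpal joints and sternum. Digesting it with subtilisin after shaving is more reliable than methylene blue staining.
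5. Identify worms from both surfaces by morphology and cox1 or nd5, since position does not establish species.
6. Tabulate species against surface to see how cleanly this dealer's skinning separates them. Calculate each prevalence among deer examined in the appropriate tissue.

For a species found in none of n properly examined deer, the upper 95% prevalence limit is about 3/(n × s), where s is the chance of detecting an infected animal. Her 55 hides support no such limit for *O. flexuosa*, because s may be near zero.

For now, the application should give the proportion with confirmed *O. jakutensis*, drop the word "dominant", and budget for both species until the carcasses have been inspected.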